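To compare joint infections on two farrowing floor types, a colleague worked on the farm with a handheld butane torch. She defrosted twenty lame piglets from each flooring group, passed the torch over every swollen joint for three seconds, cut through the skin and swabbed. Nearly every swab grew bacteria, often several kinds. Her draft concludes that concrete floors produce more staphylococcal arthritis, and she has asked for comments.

The difference could reflect what lives on the piglets' skin, since brief flaming can leave much of that flora alive. Repeat with unopened carcasses. Clean each site, apply 70% alcohol, let it dry, remove the bottle and wipes, and then flame for 2–4 seconds. Mixed growth may drop by about half, though the evidence is slim, so count your own mixed plates. Because plenty will remain, swab a normal-looking opposite joint first in each animal. Within each flooring group, check that staphylococci are commoner in swollen joints than in these controls before blaming them.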